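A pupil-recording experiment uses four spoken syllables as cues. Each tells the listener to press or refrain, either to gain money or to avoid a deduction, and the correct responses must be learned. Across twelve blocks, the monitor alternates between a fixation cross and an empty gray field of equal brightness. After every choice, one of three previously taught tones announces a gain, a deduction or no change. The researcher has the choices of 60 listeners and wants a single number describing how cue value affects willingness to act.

The score can be derived from the probability of pressing.

**Step 1: Describe a choice.** Let b be the general tendency to press, L the learned push toward the correct response, and v the Pavlovian push toward pressing for gains and refraining under threat. In a simple additive approximation, the pressing probabilities are:

- Go-to-win: b + L + v
- Go-to-avoid: b + L − v
- Nogo-to-win: b − L + v
- Nogo-to-avoid: b − L − v

**Step 2: Convert to accuracy.** The go accuracies, GW and GA, equal their pressing probabilities. The nogo accuracies, NW and NA, equal one minus theirs. Hence GW − GA = 2v and NA − NW = 2v.

**Step 3: Add the differences.** The bias is B = (GW − GA) + (NA − NW) = 4v. Both b and L cancel.

**Step 4: Decide which blocks belong together.** If pressing falls by w for win cues and by a for loss cues, B changes by 2(a − w). Withholding outcomes can make a exceed w, perhaps through lower perceived control or through caution while go-to-win stays near ceiling. Blocks with and without feedback would then need separate scores. In this experiment, however, a tone delivers the outcome after every choice. The empty screen removes no information about consequences, so all twelve are feedback blocks and the usual combined score applies.

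**Step 5: Estimate it.** Compute each listener's four accuracies across the session, calculate B, and report its mean and confidence interval with the four condition means. Plot B by block to show any drift with practice.

**Step 6: Check the approximation.** Additivity breaks down near zero or perfect accuracy. If a condition approaches either limit, fit a trial-level logistic mixed model and see whether the action × valence interaction remains.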